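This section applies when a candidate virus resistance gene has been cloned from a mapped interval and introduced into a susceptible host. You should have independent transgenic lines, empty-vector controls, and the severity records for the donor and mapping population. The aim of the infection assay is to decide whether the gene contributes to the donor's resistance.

1. Review the mapping records. Resistant homozygotes that fare worse than the donor warn of partial protection.
2. Above all, give every symptom its own score, from 1 (absent) to 5 (severe throughout). One symptom can survive a tenfold fall in virus and conceal the benefit in a combined grade.
3. Read about ten plants per line blind, beside their mocks, around days 10, 14 and 28, because differences change with time.
4. Test each symptom against empty-vector controls using Mann–Whitney with multiplicity correction. Matching the donor is unnecessary.
5. Divide control load by line load, using qPCR on young tissue, to distinguish resistance from tolerance. Check which symptoms follow load, as evidence is too thin to predict this.
6. Repeat with the informative symptom declared beforehand, to guard against chance. Accept resistance when independent lines again reduce both it and the virus. Record remaining symptoms as incomplete protection.
7. Confirm agroinoculation results without bacteria, since delivery might be blocked. For negatives, check isoform and protein, since transcription does not guarantee an active product.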